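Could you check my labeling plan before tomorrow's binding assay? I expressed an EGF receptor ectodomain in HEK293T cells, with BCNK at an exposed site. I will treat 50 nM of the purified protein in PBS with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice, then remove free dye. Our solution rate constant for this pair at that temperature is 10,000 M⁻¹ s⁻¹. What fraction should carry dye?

You can use ordinary solution kinetics, which predict nearly complete labeling.

That calculation can fail when the protein sits on a living cell. There, a burst of a minute or two gives way to a slow rise, and conditions like yours may label only about a fifth of an exposed site. Results on cells vary between labs, so anyone staining cells should check their yield against a brightness-calibrated reference. Your cells only made the protein. It meets the dye after purification, so that low yield does not apply.

1. Confirm that dye is in excess. Yours is 30-fold above the protein, so its concentration stays nearly constant.
2. Calculate the labeled fraction as 1 − exp(−k[dye]t). The product k[dye]t is 10,000 × 0.0000015 × 300 = 4.5, which gives about 99%.
3. Run the reaction as planned and remove the free dye.
4. If you have enough material to concentrate, make the routine absorbance check of dye per protein, correcting for the dye's contribution at 280 nm.

Then go ahead with your binding assay.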